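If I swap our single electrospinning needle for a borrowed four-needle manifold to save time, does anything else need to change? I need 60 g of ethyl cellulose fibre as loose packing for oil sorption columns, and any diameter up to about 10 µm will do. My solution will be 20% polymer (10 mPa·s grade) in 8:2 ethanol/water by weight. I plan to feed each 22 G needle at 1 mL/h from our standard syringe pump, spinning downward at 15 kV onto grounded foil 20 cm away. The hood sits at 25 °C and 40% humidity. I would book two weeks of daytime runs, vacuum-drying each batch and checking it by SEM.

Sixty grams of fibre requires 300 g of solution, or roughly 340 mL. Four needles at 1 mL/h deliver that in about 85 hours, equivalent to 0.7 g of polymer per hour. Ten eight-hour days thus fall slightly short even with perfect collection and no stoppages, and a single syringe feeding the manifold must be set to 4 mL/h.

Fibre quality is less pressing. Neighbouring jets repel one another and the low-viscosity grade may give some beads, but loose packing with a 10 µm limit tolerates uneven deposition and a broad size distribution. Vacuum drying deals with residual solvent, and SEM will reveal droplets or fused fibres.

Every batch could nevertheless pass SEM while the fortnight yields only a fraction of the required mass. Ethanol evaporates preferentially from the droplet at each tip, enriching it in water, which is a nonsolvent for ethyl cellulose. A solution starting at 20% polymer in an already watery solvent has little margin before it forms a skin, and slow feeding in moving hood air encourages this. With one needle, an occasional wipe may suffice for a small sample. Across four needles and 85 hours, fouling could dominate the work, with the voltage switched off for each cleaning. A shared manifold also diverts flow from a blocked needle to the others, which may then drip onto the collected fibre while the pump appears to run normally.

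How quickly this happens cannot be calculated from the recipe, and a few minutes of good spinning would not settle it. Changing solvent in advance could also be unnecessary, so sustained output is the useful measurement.

The remaining question is which feed rates to measure it at, since the feed caps output however clean the tips stay. Here reasoning gives no guide to what has been found by trial. This solution can spin badly near 10 mL/h, yet recover to a steady jet at 100–150 mL/h from one plain needle. The cone retreats into the tip, and the fibres can be porous, free of beads and mostly under 10 µm, at up to about 25 g/h. Fast flow may outrun drying at the tip, but that explanation is unproven, and the behaviour has too little testing behind it to be assumed on another rig.

The manifold and booking should wait for a single-needle trial. Collect for ten minutes each at 10, 30, 60, 100 and 150 mL/h, without giving up at the poor intermediate rates, and dry, weigh and image the fibre. Confirm that the hood can clear the extra ethanol and that the pump sustains the pressure. Then use the fastest rate that repeatedly gives separate fibres within the size limit, which could supply 60 g in about three hours.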